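Reading hastily, I would take a negative PCR on a sheep's nasal swab to mean no infection. Yet the extract can block DNA amplification, possibly through excess background DNA, and tenfold dilution uncovers carriers that were missed.

Similarly, an enzyme mix used to open DNA hairpins before sequencing barely cuts when added to the preceding reaction. It works after purification, probably because some unknown inhibitor is gone. Both reactions suffer from what arrives with their target.

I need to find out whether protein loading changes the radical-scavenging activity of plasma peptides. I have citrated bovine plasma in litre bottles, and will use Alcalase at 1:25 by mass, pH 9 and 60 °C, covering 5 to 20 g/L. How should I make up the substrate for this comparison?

My substrate also brings company into the reaction, and company can hinder it. Plasma's small solutes are my inhibitor: they reduce measured cleavage, more so at high loading, and I could credit the resulting differences to protein concentration. Dilution rescues the swab, but my enzyme would be diluted too, and about a third of the hydrolysis is still missing at 5 g/L.

So I will purify first, as with the hairpins. I will dialyse cold at a 14 kDa cutoff until the distilled water holds near 1 µS/cm, then remeasure protein before calculating dilutions and doses. Every loading should approach 19% hydrolysis, and I will stop them at a matched value before comparing activity.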